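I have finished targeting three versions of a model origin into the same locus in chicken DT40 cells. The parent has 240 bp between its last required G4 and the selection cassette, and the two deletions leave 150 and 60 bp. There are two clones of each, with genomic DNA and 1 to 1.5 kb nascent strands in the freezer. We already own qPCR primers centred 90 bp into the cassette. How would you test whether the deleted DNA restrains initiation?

Most people would run the existing pair on everything, since identical primers seem the fairest test. However, that pair sits 330 bp from the G4 in your parent, but 240 and 150 bp away in the deletions. Long strands do not give a flat signal, and a shift of this size can roughly double the reading. You could appear to have removed an inhibitor simply by measuring nearer the peak.

Hold the distance constant and let the primers differ.

1. Number each construct from the 3′ end of the last required G4, moving downstream on the G-rich strand. Always locate amplicons by their midpoints.
2. Take D = 330 bp and place each midpoint D − L into the cassette, where L is the remaining spacer. Keep your pair at 90 bp for the parent, and order pairs at 180 and 270 bp for the smaller and larger deletions. Allow about 20 bp of error, and confirm that each amplifies only the insert.
3. Make a standard curve for each pair from the corresponding line's genomic DNA, so that primer efficiency does not become the next bias.
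4. Express enrichment relative to a strong endogenous origin in the same preparation. Account for copy number, and measure background roughly 5 kb away.
5. Put every pair on both clones of every construct, then plot enrichment against distance. All three constructs meet at 330 bp, the two deletions also meet at 240 bp, and the parent meets the smaller deletion at 420 bp.

An inhibitor is plausible if the deletions stay higher at several matched distances. Coinciding curves suggest equal strength. A displaced or wider curve suggests altered initiation sites, which one amplicon cannot rank. Replication timing offers a further check, although promoter changes can affect it separately.

The size of this bias is only loosely known, and 330 bp is not a proven optimum, so let your curves show how much position matters.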